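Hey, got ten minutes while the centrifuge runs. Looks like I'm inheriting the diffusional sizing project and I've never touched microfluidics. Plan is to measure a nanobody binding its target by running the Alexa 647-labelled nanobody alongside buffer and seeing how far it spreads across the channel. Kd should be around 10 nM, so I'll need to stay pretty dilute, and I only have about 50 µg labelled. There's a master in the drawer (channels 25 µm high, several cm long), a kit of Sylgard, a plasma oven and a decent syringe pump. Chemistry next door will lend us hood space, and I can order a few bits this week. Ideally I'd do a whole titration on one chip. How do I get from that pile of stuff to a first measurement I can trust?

Start by getting a believable radius for the free nanobody, about 2 nm. Your main obstacle is nanomolar protein sticking to PDMS, so order Tween 20, MPC polymer (Lipidure-CM5206), low-binding tubes, free Alexa 647, a desalting column, punches and matching tubing. Check that you have a microscope with a Cy5 filter set and a sensitive camera.

Mix Sylgard 10:1, degas, and cure on the master for two hours at 65 °C. Peel, punch, plasma treat for about 30 seconds and bond to glass. Make several. Fill immediately, block with 0.1% Tween for 30 minutes, and keep 0.05% in both streams.

If protein still sticks, use next door's hood to graft PEG-silane onto freshly bonded chips, or coat them with 0.5 wt% MPC polymer in 1:9 (v/v) ethanol/chloroform. Chloroform probably anchors the polymer by swelling the PDMS, whereas coating from pure ethanol can leave walls about as sticky as before. Fill briefly using glass and PTFE, empty and dry thoroughly. Check a spare chip for distortion, delamination and nanobody left on the walls after rinsing.

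Withdraw from the outlet with a glass syringe, using pipette tips as inlet reservoirs so samples are easy to swap. Try 50 to 100 µL/h, let it settle, and adjust until the profile broadens clearly without flattening. Image several downstream positions, subtract background and fit for the diffusion coefficient, using measured channel dimensions. Stokes-Einstein then gives the radius. Run free dye first (roughly 0.7 nm), then nanobody at 100 nM and at your working concentration. Trust it when the radius holds across concentrations and two flow rates. A low value suggests leftover dye, so desalt.

For the titration, hold nanobody at 2 to 5 nM and use about ten target concentrations from 0.3 to 300 nM, preincubated for an hour. Put matching target in the buffer stream if you can spare it, to limit dissociation. Work upwards, then rinse and repeat nanobody alone to check that one chip has lasted. Fit with the quadratic binding equation.

Your 50 µg is about 3 nmol, which is plenty. Try saturating target before the full series, because a target no bigger than the nanobody will give only a small shift.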